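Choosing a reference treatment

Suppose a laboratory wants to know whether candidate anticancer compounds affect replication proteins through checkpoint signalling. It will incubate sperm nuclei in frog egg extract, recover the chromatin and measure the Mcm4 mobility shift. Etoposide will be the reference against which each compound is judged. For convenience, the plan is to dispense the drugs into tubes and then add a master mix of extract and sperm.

Hold back the etoposide until about 30 minutes after the sperm. In a predosed tube, it traps topoisomerase II on decondensing chromatin, leaving small nuclei with less bound Cdc7 regardless of checkpoint activity. Cdc7 ordinarily outpaces the checkpoint-recruited phosphatase PP1, so a large, caffeine-reversible loss of the Mcm4 shift probably needs this side effect as well as dephosphorylation. Such a reference would overstate the checkpoint's effect.

Establish the reference as follows.

1. Incubate sperm in extract at 23 °C, and confirm decondensation and nuclear formation microscopically before adding 300 µM etoposide or vehicle. Adjust the delay for each extract, since replication soon follows.
2. Compare dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine. Recover chromatin 40, 60 and 90 minutes after sperm addition.
3. Measure nuclear size and blot for topoisomerase II, Cdc7, Mcm4 and PP1. Late dosing should give normal nuclei, less trapped topoisomerase, more Cdc7 and a normal shift. Confirm checkpoint activation separately.
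4. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal.
5. Assess rescue for each readout. If caffeine restores Mcm4 phosphorylation but not Cdc7, record a checkpoint-dependent effect and a checkpoint-independent one.

For a reference that spares assembly, combine 100 µM aphidicolin with partial Cdc7 inhibition, titrating around 0.75 µM PHA-767491. Expect almost complete, caffeine-reversible loss of the shift. To examine dephosphorylation directly, add 50 µM PHA-767491 at 60 minutes and sample over three minutes. Test PP1 dependence with 1.2 µM inhibitor-2, which should restore the shift under etoposide without restoring replication.

The timing evidence is qualitative, and the link between assembly and Cdc7 is inferred. Laboratories also report mixed results, so complete step 2 before adopting this reference.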